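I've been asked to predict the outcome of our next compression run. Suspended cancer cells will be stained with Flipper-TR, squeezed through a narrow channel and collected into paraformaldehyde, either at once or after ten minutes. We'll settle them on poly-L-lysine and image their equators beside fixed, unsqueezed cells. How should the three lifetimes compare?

There's a destructive step between the event and its measurement, and I'm tempted to assume that it wipes the record. But an assay can get by on a remnant of the original specimen. Ethanol preservation ought to leave bacteria in milk defenceless against the enzyme used to digest host DNA, yet enough bacterial DNA can remain for sequencing. The reason is unknown.

My equivalent argument is that the probe responds reversibly and paraformaldehyde leaves most lipids mobile. That would have me predict three equal readings and cancel a useful experiment.

In fact, cells stained alive and fixed while perturbed can keep their longer lifetime. Crosslinked proteins may hold the packing, though that's untested. I expect the immediate sample to read highest and the delayed one to approach baseline. The evidence is too thin for me to promise a size.

I'll stain with 1 µM probe for 40 minutes at 37 °C, and give every group 4% paraformaldehyde for 15 minutes. I'll also fix cells in full-strength PBS and while swollen in half-strength PBS. The swollen ones should read higher. If they don't, I'll fix sooner or image live before believing any null result.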